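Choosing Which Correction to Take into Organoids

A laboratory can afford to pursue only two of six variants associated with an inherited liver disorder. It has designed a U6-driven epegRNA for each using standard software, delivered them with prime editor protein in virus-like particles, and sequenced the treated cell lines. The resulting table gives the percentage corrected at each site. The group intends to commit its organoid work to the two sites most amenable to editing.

Such a ranking can partly reflect a software default. Many programs prepend G to protospacers that start with another base, so some candidates compete with 20-nucleotide spacers and others with 21. In particles, the longer form can lower editing by a factor of roughly three to five, enough to reorder a shortlist. The likely reason is weaker loading of an already scarce guide, which recipient cells cannot replenish.

Before ranking, align every cloned spacer with the 20 bases preceding its PAM. Leave those that naturally start with G alone. Remake each extended guide as the native 20-mer and, ideally, as G followed by positions 2–20, checking that the vector adds nothing. Prepare old and new particles together, apply matched doses in a replicated series, and sequence about three days later. Score the fraction of aligned reads carrying the correct edit without indels. Rank sites by their best design at a nonsaturating dose.

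Multiplying the old values by a correction factor is unsafe. The penalty varies with sequence and is known from only a few sites in cultured cells.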